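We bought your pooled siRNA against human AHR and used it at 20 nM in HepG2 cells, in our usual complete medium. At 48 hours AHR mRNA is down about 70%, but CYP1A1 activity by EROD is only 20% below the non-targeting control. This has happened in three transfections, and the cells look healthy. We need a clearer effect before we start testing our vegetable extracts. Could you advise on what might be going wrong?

If you are measuring EROD without an inducer, the likeliest problem is that basal activity in HepG2 is too close to background to show the knockdown. I would check these in order:

1. The assay needs a suitable induction. Treat both siRNA groups with vehicle or an agonist, such as 0.01 to 10 nM TCDD for 24 hours, and choose a dose near half-maximal. If you already induce, lower the dose, since residual AHR can support a strong response.
2. Protein is lagging behind mRNA. Add the agonist at 48 to 72 hours and read a day later. Use fresh medium protected from light, because tryptophan photoproducts induce CYP1A1.
3. Too much AHR remains. If a blot at 72 hours confirms this, try reverse transfection with 20 to 50 nM siRNA.

One plate comparing agonist doses at both times, with parallel wells for CYP1A1 mRNA and AHR protein, should separate these. If CYP1A1 mRNA falls but EROD does not, suspect lingering enzyme or assay background. Subtract cell-free blanks, normalise to protein and include 10 µM dicoumarol to preserve resorufin.

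If the effect stays small, use 10 µM CH223191 or AHR knockout cells to establish dependence. Keep the mRNA readout for your extracts, as many plant flavonoids inhibit CYP1A1 directly and can mask induction.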